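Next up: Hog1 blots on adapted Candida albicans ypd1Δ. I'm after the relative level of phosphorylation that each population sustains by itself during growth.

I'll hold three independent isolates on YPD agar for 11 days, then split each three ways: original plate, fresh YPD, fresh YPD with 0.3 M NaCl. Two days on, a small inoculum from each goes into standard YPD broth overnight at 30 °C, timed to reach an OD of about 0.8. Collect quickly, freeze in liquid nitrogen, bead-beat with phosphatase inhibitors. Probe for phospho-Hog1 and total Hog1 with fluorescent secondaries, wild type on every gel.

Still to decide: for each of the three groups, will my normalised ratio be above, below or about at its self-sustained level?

Phospho-Hog1 blotting was worked out on dispersed, exponentially growing yeast. It assumes that OD tracks growth, that harvesting doesn't stress the cells, and that earlier stimuli have faded, so those are the things to check for your mutant.

The salt plate is the obvious worry, because NaCl activates Hog1. However, that acute response subsides within roughly an hour, and your small inoculum then spends many generations in ordinary YPD. Both the carried-over salt and the originally phosphorylated protein will be diluted to insignificance. Any elevation remaining at harvest is being maintained by the cells, which is what you want to measure, whether salt changed their state or selected a subpopulation.

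Your mutant also departs from ordinary yeast because cells with active Hog1 tend to filament and flocculate, making OD less reliable. That would matter if a reading of 0.8 concealed a nutrient-exhausted culture, but in YPD it would take a severalfold error. Uneven breakage of filaments mainly affects yield, which largely cancels when phosphorylated and total Hog1 come from the same lysate.

Finally, prolonged spinning or washing can activate Hog1, while slow extraction can lose phosphate. Quick collection, liquid nitrogen and inhibitors address both, and a low wild-type signal will be a useful check on handling.

I would expect the ratio to be about at the self-sustained level in all three groups: original plate, fresh YPD and YPD with salt. Those levels need not be equal. The first two should remain similarly adapted, and if salt passage reverses the adaptation, the third will read higher because that population really does sustain more phosphorylation during unstressed growth.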